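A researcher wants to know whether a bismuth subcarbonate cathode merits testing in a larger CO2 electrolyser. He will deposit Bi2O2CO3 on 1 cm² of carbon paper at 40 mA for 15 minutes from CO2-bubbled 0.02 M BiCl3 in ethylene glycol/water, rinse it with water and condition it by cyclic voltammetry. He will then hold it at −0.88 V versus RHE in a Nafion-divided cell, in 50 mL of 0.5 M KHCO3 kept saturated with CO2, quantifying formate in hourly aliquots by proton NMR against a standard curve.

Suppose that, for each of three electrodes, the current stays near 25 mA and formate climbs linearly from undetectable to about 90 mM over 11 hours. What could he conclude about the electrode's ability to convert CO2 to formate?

He could conclude that the electrode converts CO2 to formate selectively and reproducibly, at about 88% faradaic efficiency, with steady output for 11 hours. That merits testing in a larger electrolyser.

A concentration of 90 mM in 50 mL is 4.5 mmol of formate. A current of 25 mA for 11 hours passes 990 C, which at two electrons per formate could make at most about 5.1 mmol. The ratio gives the efficiency, assuming the aliquots remove little volume. It corresponds to a formate partial current density of about 22 mA/cm², or roughly 0.41 mmol per hour per square centimetre. The remaining charge probably goes mostly to hydrogen and a little CO, and any formate lost across the membrane would make the estimate slightly conservative.

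Could the formate instead come from leftover ethylene glycol or the carbonate in the coating? The amounts rule out either as a meaningful source. Even if both of its carbons became formate, about 140 mg of glycol would be needed, far more than a rinsed square centimetre of carbon paper could retain, and that conversion is an oxidation, which a cathode at this potential would not drive. The coating contains only one carbon per 510 g/mol formula unit, so even tens of milligrams would supply roughly 0.1 mmol at most. The bicarbonate exchanges carbon with the continuously supplied CO2, making the gas the net carbon source.

Steady current together with linear accumulation means that both activity and selectivity held throughout the run, and agreement among three electrodes shows that the preparation is repeatable. The larger cell can now establish how well that performance carries over to higher current densities and longer operation.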